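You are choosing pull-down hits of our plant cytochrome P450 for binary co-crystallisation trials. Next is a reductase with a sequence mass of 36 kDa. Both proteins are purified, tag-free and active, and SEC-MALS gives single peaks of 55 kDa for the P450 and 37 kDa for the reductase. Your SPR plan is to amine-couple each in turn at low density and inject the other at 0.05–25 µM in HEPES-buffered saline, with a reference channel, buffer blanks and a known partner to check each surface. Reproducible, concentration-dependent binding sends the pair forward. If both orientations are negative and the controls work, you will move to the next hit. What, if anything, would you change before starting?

The reductase runs at 37 kDa against a sequence mass of 36 kDa, and 55 kDa is what I would expect for one P450 chain. Both therefore look monomeric, and both are active, so I have little reason to worry about aggregation, misfolding or a multivalent analyte exaggerating affinity. Neither carries a tag that could mediate binding.

The pull-down offered things that the chip will lack, potentially including other plant proteins, membrane fragments and a high local concentration of bait. A real association could depend on any of these and vanish in SPR. However, the crystallisation drop will lack them too. Rejecting a pair that needs a bridging protein or a membrane is the right outcome for a binary screen.

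Nucleotide or substrate could also have been present in the extract and might favour a binding conformation. That remains a possible source of a miss, but free metabolites are largely lost during bead washing, and nothing here points to a particular ligand requirement. I would not build a cofactor screen on that possibility.

Amine coupling could obscure an interface or damage a protein during the acidic loading step. Swapping orientations lets each protein take a turn unmodified in solution, and the known partners show whether each surface can still bind. Those partners might use different faces, but random coupling is unlikely to block the relevant face completely in both arrangements.

The similar masses should give a readable response at low density. Injections up to 25 µM should reveal binding with a dissociation constant in the tens of micromolar, even without saturation, and anything much weaker is a poor crystallisation prospect. The reference channel and blanks address bulk shifts, drift and sticking to the matrix.

I would change nothing and run the plan as written, advancing the pair on reproducible, concentration-dependent binding and moving on after two controlled negatives. I am fairly confident in this as a selection rule, although a negative would leave open whether the proteins associate in the plant.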